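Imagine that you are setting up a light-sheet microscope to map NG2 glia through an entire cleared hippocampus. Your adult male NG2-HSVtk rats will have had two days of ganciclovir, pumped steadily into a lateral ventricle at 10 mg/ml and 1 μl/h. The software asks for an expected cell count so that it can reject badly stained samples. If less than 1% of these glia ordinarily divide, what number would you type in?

Set the expectation for treated samples close to zero. In these rats, two days of that infusion clears over 99% of hippocampal NG2 glia. Enter anything near the normal count, or even half of it, and the software will throw away your successful ablations.

Why does the arithmetic mislead us, when the drug mainly kills dividing cells? Because the division figure describes tissue in which nothing has happened yet. These glia replace lost neighbors by dividing, and it is likely that each death exposes more of them to killing. The resting rate gives you no upper limit.

Don't expect the rest of the image to look healthy, either. Something like three quarters of the neurons will be damaged or gone.

Now, different labs get different results, so measure your own depletion. Process vehicle-infused transgenic littermates alongside the treated ones, and compare densities on the infused side. Require Olig2 as well as NG2, or you will count pericytes. Judge the staining from those vehicle brains, and keep the nearly empty treated samples in your dataset.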